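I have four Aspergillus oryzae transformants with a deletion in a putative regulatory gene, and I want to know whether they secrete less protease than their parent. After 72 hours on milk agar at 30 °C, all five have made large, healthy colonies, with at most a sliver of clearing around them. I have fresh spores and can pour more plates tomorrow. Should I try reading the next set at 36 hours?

At 36 hours there may be too little enzyme to see. Your colonies are probably covering the agar they clear, so let digestion continue with growth stopped. Give all five strains 3 days at 30 °C, mark their edges, then refrigerate them, wrapped, at 4 °C for 7 days. Protease already released keeps working outward past the stalled mycelium. On day 10, compare half the difference between clearing and colony diameters. Check that the edges stayed put and the parent shows a halo. Whether this resolves small differences is untested, so verify with supernatant assays.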